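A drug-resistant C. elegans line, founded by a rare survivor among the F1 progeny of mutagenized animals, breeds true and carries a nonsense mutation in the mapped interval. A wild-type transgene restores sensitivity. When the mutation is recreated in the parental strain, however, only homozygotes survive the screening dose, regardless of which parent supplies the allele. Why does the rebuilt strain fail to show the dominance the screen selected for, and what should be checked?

The allele is most likely recessive, as the nonsense change, rescue and rebuilt strain all suggest. One F1 surviving does not establish dominance, and the line you sequenced may no longer have its founder's genotype.

The explanations are these:

1. The founder was a heterozygote that survived through luck or slight protection. Selfing then produced resistant homozygotes, which took over.
2. The founder was also heterozygous for a second mutation. Two recessive mutations affecting one complex or pathway can act together in heterozygotes (nonallelic noncomplementation), though how often this explains an F1 survivor is unknown. Once yours became homozygous, the partner was dispensable and could be lost, especially if lethal or sterile when homozygous.
3. The founder already lacked both copies. It could have been a stray F2 or, much more rarely, an F1 with two independent hits, one since lost.

The quickest test is to cross both the original and rebuilt lines to fluorescently marked parental males. Compare their marked progeny across a dose series under the original screening conditions, with wild-type and homozygous controls. Score several hundred of each, since a small survival advantage matters in a large screen.

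If both sets of heterozygotes are equally sensitive, treat the allele as recessive, though a lost partner remains possible. If only those from the original line survive, map the extra factor by sequencing pooled resistant backcross progeny.

Also check whether the screen ran long enough to admit F2s, and sequence the genome of the earliest frozen stock, keeping heterozygous calls. Look for a wild-type or second mutant allele, and for damaging variants in other genes. Test candidate partners by RNAi on drug, then compare double heterozygotes with each single. Next time, lyse each founder after it lays, freeze its first descendants and test dominance immediately.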